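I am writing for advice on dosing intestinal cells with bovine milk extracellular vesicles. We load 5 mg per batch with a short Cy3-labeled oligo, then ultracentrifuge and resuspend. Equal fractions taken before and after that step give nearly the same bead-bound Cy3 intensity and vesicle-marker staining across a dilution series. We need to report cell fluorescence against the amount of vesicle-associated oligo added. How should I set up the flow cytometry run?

Keep your ultracentrifugation and dose from the washed stock. That step is dangerous for preps of around 15 µg, where a single spin can wipe out almost all vesicle-bound signal. Without proof of recovery, one would then apply the unwashed mixture and compare it with an equal total concentration of free oligo. You have milligrams, however, and your bead measurements show that both cargo and vesicles come through. Your question also requires a known loaded dose, which calls for purification.

Wash as usual, checking that the last supernatant has little fluorescence. Lyse an aliquot of the stock with detergent, and read it against oligo standards in the same buffer. Multiply that concentration by the volume added to obtain each well's dose.

Apply a dilution series to about 100,000 cells per well in 250 µL with vesicle-depleted serum. Run untreated cells, lipofected cells, and free oligo at the measured doses alongside. Wash after 4 hours, then plot fluorescence and percent positive against dose. Describe the outcome as uptake, since it does not demonstrate cytosolic delivery.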